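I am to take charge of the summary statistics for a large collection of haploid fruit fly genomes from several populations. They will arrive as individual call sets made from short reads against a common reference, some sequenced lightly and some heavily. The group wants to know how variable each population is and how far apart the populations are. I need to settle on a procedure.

My first instinct is to give everyone an identical set of sites. That would be a mistake here, because the sites that somebody lacks tend to be the variable ones. Insisting on a full set of calls would strip out most variation and turn the reference into everyone's nearest relative. It would also weaken the depth trend, which could fool me into approving it.

Doing nothing won't serve either. Lightly sequenced flies look too much like other genomes, even when they have few gaps.

So I'll apply quality masks genome by genome and define distance as a pair's differing sites over all the sites both have called, variable or not. I'll draw within-population distance and distance to the reference against depth, once with the full-set rule and once without. What I care about is how much diversity per site survives and whether genomes slide toward the reference.

The unfiltered curve should climb fast and then ease. I'll put my depth cutoff there, redraw, and check whether the residual tilt could account for any population contrast. The reported numbers will come from genomes above that cutoff, with no completeness rule.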